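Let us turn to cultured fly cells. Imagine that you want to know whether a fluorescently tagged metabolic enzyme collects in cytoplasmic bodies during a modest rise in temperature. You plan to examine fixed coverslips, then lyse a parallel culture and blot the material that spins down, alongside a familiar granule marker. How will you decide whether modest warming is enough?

You might be tempted to let the pellet decide. Budding yeast shows why you should not. At 37°C, Tpk3-GFP has foci in fixed cells, yet is not enriched in native pellets, while the marker Pab1 is. Crosslink before lysis, and Tpk3 becomes enriched as well. Perhaps a delicate association otherwise falls apart, or perhaps fixation builds the clusters.

We cannot assume that fly cells do the same, so divide your warmed and unwarmed cultures into native and crosslinked halves. Start from the yeast recipe: after stress, 1% formaldehyde for an hour in ice water, then 0.1 M glycine. Wash, lyse, clear at 2,000 × g and pellet at 10,000 × g, each spin lasting 10 minutes at 4°C. Compare pellet-to-supernatant ratios, and check that a cytosolic control stays soluble. If warming gives native enrichment, stay with native samples. If not, report both.

Finally, watch both cultures alive at their treatment temperatures, then fix and reimage with unchanged settings. Withhold your claim if spots appear only after fixation, and call it recruitment if warming induces them in living cells.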